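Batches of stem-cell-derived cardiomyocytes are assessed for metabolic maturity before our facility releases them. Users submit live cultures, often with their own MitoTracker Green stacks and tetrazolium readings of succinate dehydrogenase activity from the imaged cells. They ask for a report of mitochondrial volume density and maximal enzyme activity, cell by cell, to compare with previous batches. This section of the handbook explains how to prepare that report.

1. **Mark rates from stained cells as possibly low.** Routine MitoTracker Green loading can reduce activity even after repeated washes and with an artificial electron carrier present. Accepting those rates could make a good batch look immature.

2. **Assay an unlabelled sister culture.** This supplies native capacity, which no standard correction can recover from stained cells.

3. **Label another dish with matrix-targeted GFP.** Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, then wash with PBS. It is preferred because it appears to preserve activity.

4. **Compare each label with the unlabelled culture, using 20–30 cells per group.** The guidance rests on scant evidence from airway muscle and needs confirming in cardiomyocytes.

5. **Image the GFP cells, then assay them.** Divide mitochondrial volume by cell volume to get density. Divide the blank-corrected rate by density to distinguish mitochondrial amount from capacity.

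6. **Compare only batches labelled alike.** GFP tends to raise measured density relative to MitoTracker, which could pass for maturation.

7. **If transduction is impractical, use separate dishes.** Staining only the volume dish protects the activity reading, but limits the report to batch averages.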